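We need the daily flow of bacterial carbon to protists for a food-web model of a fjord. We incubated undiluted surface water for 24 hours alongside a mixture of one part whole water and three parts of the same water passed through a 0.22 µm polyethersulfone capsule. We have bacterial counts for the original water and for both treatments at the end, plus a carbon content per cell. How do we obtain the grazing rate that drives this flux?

Both ingredients supply bacteria. Whole water, with abundance N and share D, contributes DN. Filtrate contributes (1 − D)fN, because a fraction f passes, typically 0.09-0.15 for polyethersulfone. Adding these gives

N₀ = N[D + (1 − D)f].

Taking f = 0.12 provisionally, your mixture started at 0.34N. Assuming 0.25N would inflate its growth by about 0.3 per day, and the carbon flux would rise too.

Calculate k = ln(Nₜ/N₀)/t for each treatment, then grazing as (k_diluted − k_whole)/0.75. Count fresh filtrate to check f, which varies with membrane material. Passing cells are smaller and taxonomically different, so they also shift the mixture's community.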